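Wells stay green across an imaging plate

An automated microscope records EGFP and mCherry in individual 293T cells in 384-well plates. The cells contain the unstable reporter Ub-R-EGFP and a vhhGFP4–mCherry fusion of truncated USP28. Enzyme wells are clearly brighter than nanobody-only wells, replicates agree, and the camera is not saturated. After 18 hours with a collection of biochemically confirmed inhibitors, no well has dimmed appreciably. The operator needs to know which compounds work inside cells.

A report of "no cellular hits" could discard effective inhibitors. When a nanobody grips the reporter tightly, the enzyme fusion can preserve it almost completely without removing ubiquitin. Nanobody-only wells miss much of that effect, and background subtraction cannot create the missing response. Physical shielding is a possible but unproven explanation. Loosen the binding before screening again.

1. Rebuild the fusion with R35Q in vhhGFP4, changing the arginine immediately before the conserved framework 2 tryptophan. This is the essential repair. Keep E103Q as a separate alternative, because the double mutant recruits too poorly.

2. For each nanobody, transfect wells with the active fusion, a catalytically dead fusion and an enzyme-free version. Add untethered enzyme and untransfected wells. The dead fusion shows what complete inhibition should look like.

3. Image at fixed exposures, segment the cells and group them into logarithmic mCherry bins. Fit a four-parameter logistic curve to mean EGFP versus mean mCherry. Read off M, the mCherry intensity at an EGFP threshold set from untransfected wells. Compare constructs using M(reference)/M(test), so that higher expression cannot pass for higher activity.

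4. Keep the variant with bright active wells and the widest gap from dead wells. Persistently bright dead wells call for weaker binding, whereas active wells resembling untethered enzyme mean you have gone too far. Check that a validated inhibitor dims the cells.

5. Establish stable pools and apply compound dilutions for 16–24 hours. Divide EGFP by the untreated value and fit IC50 curves. Test hits against another tethered deubiquitinase, such as USP7, to identify nonspecific dimming.

This repair has support only for truncated USP7 and USP28 in 293T cells, so verify active-versus-dead separation on your microscope with every new construct. Enzymes that disfavor K48-linked chains may be missed, natural substrate recognition is not tested, and compounds may rank differently than they do biochemically.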